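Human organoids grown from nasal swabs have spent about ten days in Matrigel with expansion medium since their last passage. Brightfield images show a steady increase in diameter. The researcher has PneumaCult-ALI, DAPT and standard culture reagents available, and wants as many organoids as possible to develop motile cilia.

**1. The usual approach is to switch directly to differentiation medium, which can yield barely any beating. Why?**

That schedule suits lung organoids, which are hollow. Most nasal organoids stay solid even when they grow well, and their cilia, which would project inward, probably lack space.

**2. What should the researcher do instead?**

The researcher should enlarge the lumens by withdrawing all growth factors and inhibitors for four days. The medium is Advanced DMEM/F-12 plus HEPES, GlutaMAX and penicillin/streptomycin stocks at 1% each, changed after two days. On day 4, images should show more hollow organoids and wider lumens than on day 0. Differentiation then begins in fully supplemented PneumaCult-ALI with heparin, hydrocortisone and 10 µM DAPT, replaced every second day. Dense cilia can appear within another 6–10 days.

**3. How can the researcher tell whether it helped?**

The benefit has not been consistent between laboratories, so some wells should skip the withdrawal. In both groups, the researcher should divide beating organoids by all organoids examined, because choosing the best ones conceals failure.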